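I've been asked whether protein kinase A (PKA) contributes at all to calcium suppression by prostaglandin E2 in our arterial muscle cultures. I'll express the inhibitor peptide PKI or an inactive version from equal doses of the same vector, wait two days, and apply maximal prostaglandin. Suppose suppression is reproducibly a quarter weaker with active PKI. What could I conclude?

Vector stress is the usual objection, but both groups bear it equally. I do notice a saturating stimulus paired with a distant outcome. Near a ceiling, big losses look small: chemical modification of a channel pore can slow only slightly when most active reagent is removed, probably because exposure of the site sets the pace.

In these cells, a cAMP antagonist can abolish analog-evoked phosphorylation and partly reduce receptor-evoked phosphorylation without touching maximal calcium suppression, probably because suppression needs little PKA. That would mislead me if I were interpreting an unchanged response, or converting its decline into kinase activity.

But my supposed response falls, and my question is yes or no. Reserve might shrink the difference between active and inactive peptide, but it cannot create one. I'll run the comparison as planned and, given that result, conclude that PKA contributes.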